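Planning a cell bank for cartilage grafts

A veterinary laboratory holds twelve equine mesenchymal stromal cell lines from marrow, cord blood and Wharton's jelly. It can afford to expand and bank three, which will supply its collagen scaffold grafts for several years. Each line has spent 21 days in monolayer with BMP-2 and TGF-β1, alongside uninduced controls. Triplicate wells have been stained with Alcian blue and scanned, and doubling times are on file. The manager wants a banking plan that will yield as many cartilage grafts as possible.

Graft yield depends first on banking cells that deposit matrix. A line that makes little cartilage in 3D can stain about as strongly as a good one, with the blue held inside its cells. Scan intensity, stained area and extracted dye all pool this colour with matrix. Dividing by cell number does not separate them, and subtracting controls leaves any cellular staining that arose with induction. Establish where the stain lies before asking how much there is.

1. Confirm that staining was at pH 1. Before any extraction, photograph coded wells at 10× and 20×, pairing brightfield with phase contrast to show cell outlines.
2. Label each field unstained, intracellular, extracellular or mixed. Intracellular blue follows cell bodies and leaves clear gaps, whereas matrix spreads between and beyond them. Stacked cells also look dark, so leave clumps unresolved unless their edges show matrix.
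3. Pass only lines whose extracellular staining reproducibly exceeds their controls. Blue cells alone never qualify.
4. Rank the passing lines. A practical, unvalidated score is the fraction of induced fields with blue matrix minus the fraction in controls. Differences within replicate scatter are ties.
5. Tabulate by tissue. Favour cord blood among tied neonatal lines, but retain any Wharton's jelly line that passes. Use doubling times only to schedule expansion, since fast growth does not indicate cartilage formation.
6. If cells can be spared, compare COL2A1 and SOX9 against one shared calibrator. Even poor lines can show large fold inductions.
7. Before committing the bank, grow the candidates in scaffolds for 28 days. Look for safranin O staining and type II collagen protein, and check for type I collagen and mineralisation.

The evidence for this screen is limited, qualitative and confounded with tissue source. It flags false positives but has not been shown to rank lines within a tissue. Including one rejected line in the scaffold run provides a local check.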